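What does a small error bar leave out? In brain imaging, a small auditory nucleus can appear more responsive in tinnitus patients when outlined by hand, yet show no clear difference when outlined by template. The reason is unknown, and statistics calculated with either outline alone give no warning.

In genetics, the program BAPS can repeatedly divide a large sample into too few populations. The maximum cluster number also governs how finely the search starts, so runs with the same maximum overlook the same small groups. In both cases, an influential choice is never varied, and the answer looks firmer than it is.

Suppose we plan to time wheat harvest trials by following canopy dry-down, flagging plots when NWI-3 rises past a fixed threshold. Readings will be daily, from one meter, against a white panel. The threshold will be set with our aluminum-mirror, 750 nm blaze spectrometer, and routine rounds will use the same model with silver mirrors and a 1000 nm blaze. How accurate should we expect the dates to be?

A boundary established under one configuration is being used under another, and repeats within either say nothing about the gap between them. The optics correspond to the outline or the cluster maximum. Expect smooth curves whose crossing dates may nevertheless all be displaced: early if the routine unit reads relatively high at 970 nm, late if low. Neither sign nor size can be forecast, and the evidence is slight.

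Spectrometers of one model with different optics can give offset water indices even after white referencing. We needn't decide which is right, but they must share a scale.

1. Read the same plots simultaneously with both, from green to dry, matching height, field of view, panel and smoothing.
2. Plot the threshold unit's value minus the routine unit's against their mean.
3. Add the mean difference to routine readings, or use Deming regression if there is a trend.
4. Check that corrected differences center on zero on another day's plots.
5. Treat plots within the combined calibration and sampling uncertainty of the threshold as undecided.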